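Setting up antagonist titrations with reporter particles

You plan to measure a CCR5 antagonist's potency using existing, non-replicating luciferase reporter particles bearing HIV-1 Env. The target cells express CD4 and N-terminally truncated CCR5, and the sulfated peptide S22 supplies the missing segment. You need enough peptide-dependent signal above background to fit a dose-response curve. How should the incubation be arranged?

The usual approach, incubating everything at 37°C, may sacrifice signal. In cell–cell fusion, at least one Env gains severalfold from a cool hold with peptide throughout, whereas late addition forfeits that gain. Nobody can promise the same for particles, so test it. Add 200 μM S22 as particles meet cells, hold for 2 h at 27°C, give 2 h at 37°C, and develop the reporter normally. Compare with direct 37°C incubation at that dose, including no-peptide wells for each. Titrate with the hold if peptide-dependent signal clearly rises, and otherwise omit it.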